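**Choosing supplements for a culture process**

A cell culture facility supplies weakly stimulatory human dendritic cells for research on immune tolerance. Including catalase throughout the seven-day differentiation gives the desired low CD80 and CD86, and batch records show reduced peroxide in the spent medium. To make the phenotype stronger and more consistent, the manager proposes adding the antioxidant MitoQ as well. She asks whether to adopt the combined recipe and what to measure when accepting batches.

The choice depends on whether catalase works by lowering or raising oxidants inside the cells, which spent medium cannot reveal. Prolonged extracellular scavenging can raise the intracellular signal by roughly half, apparently because the cells increase production. If that rise holds CD86 down, MitoQ will undo the property the facility wants. Support for this mechanism is still slight, so settle the matter in pilot cultures.

1. **Measure both compartments.** Split each donor's cells between catalase and control medium. Assay supernatants with Amplex UltraRed and peroxidase, and stain the corresponding cells with CellROX. Remove each arm's unstained background from its median fluorescence and express treated cells relative to their donor's control. Sample after one day and at harvest. Record LDL uptake too, as it can change early.

2. **Test the direction.** Divide both arms among vehicle, MitoQ and DPI. Adjust doses from 20 nM MitoQ and 10 µM DPI to reduce the oxidant signal without harming viability, then measure CD80, CD86 and LDL uptake.

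3. **Choose the recipe from that test.** If suppressing oxidants returns CD86 towards control levels, increased intracellular oxidants are implicated and MitoQ should be left out. If suppression imitates or reinforces catalase, oxidant loss is more likely and the combination merits development.

4. **Examine feedback.** Block LDL uptake and remeasure oxidants, since uptake may help sustain the phenotype. Titrate LRP1 or LDL receptor antibodies in both arms, because 10–15 µg/mL can itself lower CD80/CD86 in controls.

5. **Qualify the enzyme.** Compare it with inactivated catalase and with glutathione peroxidase, which may act more weakly, and screen lots for endotoxin.

Accept batches on phenotype and viability, using medium peroxide to verify treatment. A rule demanding dim CellROX staining could reject the very batches that worked. Record that reading simply as an intracellular oxidant signal, since the dye is not specific for H₂O₂ and DPI inhibits too many flavoproteins to establish a source.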